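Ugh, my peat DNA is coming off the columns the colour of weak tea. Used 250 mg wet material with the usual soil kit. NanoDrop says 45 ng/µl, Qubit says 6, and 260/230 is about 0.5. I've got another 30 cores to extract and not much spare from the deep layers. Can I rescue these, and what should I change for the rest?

Yes, they're probably rescuable. The colour and low 260/230 point to humic substances, which inflate the NanoDrop reading. The Qubit's 6 ng/µl is closer to the truth and plenty for PCR, though humics can make it read low.

First amplify one extract neat, at 1:10 and at 1:100, with 0.4 µg/µl BSA. If a dilution works and you only need amplicons, that may be enough. If all fail, spike in a template that normally amplifies to confirm inhibition. For stubborn extracts or shotgun sequencing, use an inhibitor removal kit such as Zymo OneStep or DNeasy PowerClean Pro. Try a shallow sample first, as you'll lose some DNA.

For the remaining cores, use PowerSoil Pro if you aren't already. Wet peat is mostly water, but adding more also adds humics, so stay at 250 mg or less. Repeat the inhibitor precipitation, avoid the pellet, and add column washes until the flow-through is colourless. If yield is low, combine two cleaned extractions. If the eluate is still brown, try a CTAB extraction followed by a cleanup column.

Settle the method on spare shallow peat, then confirm it on one deep sample, since more decomposed layers are often worse. Use it across all the cores, and keep the deep material frozen in small portions until then.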